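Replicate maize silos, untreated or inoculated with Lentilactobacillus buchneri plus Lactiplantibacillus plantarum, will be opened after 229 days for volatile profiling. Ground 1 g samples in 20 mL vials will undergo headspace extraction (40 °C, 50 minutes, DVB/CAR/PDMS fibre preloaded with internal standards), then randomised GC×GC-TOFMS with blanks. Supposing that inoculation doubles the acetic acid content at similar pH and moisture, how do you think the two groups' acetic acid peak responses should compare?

Headspace SPME involves two transfers, from silage into air and from air onto the fibre. Only undissociated acetic acid is volatile, so the first depends on its concentration in the silage water, the pH and the temperature. With a pKa of about 4.8, most of the acid is undissociated at a typical maize silage pH near 4. At similar pH and moisture, doubling the content should roughly double its headspace concentration.

Fibre sampling does not give absolute concentrations without calibration, which raises the question of whether a larger peak really means more acid. For it to mislead, one silage would have to release acetic acid much more readily than the other. Here the compound, crop, sample mass and extraction conditions are the same, and pH and moisture are similar, so the unknown recovery is largely shared. Randomisation spreads instrument drift across both groups, while the preloaded standards track fibre performance. Acetic acid is abundant enough that the fibre or detector may respond less than proportionally, but that would shrink a real difference and would not invent one.

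The inoculated silages should therefore give the larger acetic acid response, about twice that of the untreated silages if the response is linear and less if it is nearing saturation. That increase would reflect real enrichment, consistent with L. buchneri converting lactic acid to acetic acid during long storage, and can be reported as a relative peak response.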